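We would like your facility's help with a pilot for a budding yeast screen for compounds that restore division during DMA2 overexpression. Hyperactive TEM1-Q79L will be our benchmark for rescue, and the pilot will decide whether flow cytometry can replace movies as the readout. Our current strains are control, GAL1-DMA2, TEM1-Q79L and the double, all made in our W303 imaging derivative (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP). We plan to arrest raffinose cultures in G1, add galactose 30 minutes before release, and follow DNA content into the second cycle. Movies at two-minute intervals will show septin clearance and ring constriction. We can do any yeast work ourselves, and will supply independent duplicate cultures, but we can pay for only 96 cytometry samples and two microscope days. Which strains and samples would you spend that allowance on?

The BUD4 in your genotype matters here. Ordinary W303 carries a defective bud4 allele, and your imaging derivative restores a protein that stabilizes septin rings around cytokinesis. That makes for clearer movies, but septin stability is also part of what you are asking TEM1-Q79L to overcome. If your expectation of rescue comes from ordinary W303, it may depend partly on already fragile septins. With intact Bud4, I see a real risk that rescue will be weaker, or that rings will constrict without the cells going on to separate.

That would matter because the cytometer measures DNA per particle. Cells that constrict but stay attached can replicate again and appear as 4C, much like cells that never constricted. With only your present strains, you might reject cytometry when the trouble was a benchmark that separates poorly in that background. I can't predict the size of this effect, but it is plausible enough to test, especially as strain construction costs none of your allowance.

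Other explanations worry me less. ADE2 mainly removes fluorescent pigment. The tags could sensitize the neck, but all four strains share them, and the controls would reveal a gross defect. Adding galactose to every culture accounts for the carbon shift, while TEM1-Q79L alone shows whether the allele disturbs the profile. Twelve time points per culture would refine the kinetics, but a screen needs only a dependable endpoint, and the movies already supply timing.

I would therefore build the same four genotypes with the W303 bud4 allele, keeping ADE2 and both tags. Eight strains, in duplicate, at six times make 96 samples. I would collect at release and at roughly 75, 120, 150, 180 and 240 minutes, covering replication, division and second-cycle accumulation. Each microscope day would take one replicate of all eight strains, with most fields given to GAL1-DMA2 and the doubles, followed through to rebudding. My one precaution is to sonicate all samples identically and count attached cell bodies in a little of each, so that you know what the 4C particles are.

Adopt cytometry in whichever background shows TEM1-Q79L restoring the 1C peak and reducing 4C accumulation in agreement with the movies.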